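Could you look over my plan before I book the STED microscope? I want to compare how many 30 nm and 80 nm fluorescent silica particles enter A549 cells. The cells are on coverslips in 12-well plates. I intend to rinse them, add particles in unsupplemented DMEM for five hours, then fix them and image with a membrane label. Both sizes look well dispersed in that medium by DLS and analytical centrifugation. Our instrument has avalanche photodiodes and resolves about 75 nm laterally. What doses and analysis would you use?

Your DMEM has no serum in it, and that could cost you the whole count. Both sizing tests describe the suspension, whereas silica without serum can form micrometre-sized agglomerates on membranes and cling to glass through washes. These saturate photodiodes and offer no intensity minima for segmentation. Turning down the excitation makes single particles vanish.

1. Make fresh dilutions of the aqueous stocks in DMEM with 10% fetal bovine serum. This is the essential change.
2. Match particle numbers using N = C/(ρπd³/6), where C is mass concentration, d is the electron microscopy diameter and ρ is about 1.8 g/cm³. For 9 × 10¹⁰ particles/mL, you need about 2.3 µg/mL at 30 nm and 43 µg/mL at 80 nm.
3. Replace the medium with 1 mL of suspension per well. Incubate for five hours at 37 °C under your usual CO₂, wash twice and fix.
4. Judge dispersion on a pilot coverslip for each size, especially as serum proteins can mask small particles in DLS. You want separate spots without large surface patches. Reduce both doses if patches appear. The evidence behind these conditions is narrow, so do this for your own particles.
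5. Check membrane integrity by lactate dehydrogenase release.
6. Record whole cells with 30 nm pixels and 130 nm steps. Deconvolve, apply Otsu thresholds, split by watershed and retain objects completely inside the filled membrane outline.
7. Report object counts and particle estimates separately. For a cluster of width w, calculate w/d for a chain, 0.91(w/d)² for a sheet and 0.74(w/d)³ for a sphere. Expect a much wider range at 30 nm. These estimates are rough, since blur enlarges small objects and bleaching hides faint ones.

You will be measuring uptake with serum. If your question demands its absence, you may have to settle for qualitative confocal images.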